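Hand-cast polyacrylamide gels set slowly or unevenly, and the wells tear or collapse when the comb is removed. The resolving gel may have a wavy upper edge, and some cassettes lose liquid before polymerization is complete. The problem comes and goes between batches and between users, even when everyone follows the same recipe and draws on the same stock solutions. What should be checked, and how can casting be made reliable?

The likeliest cause is marginal polymerization from tired ammonium persulfate (APS) and oxygen inhibition, with a separate sealing problem causing the leaks. When initiation is barely adequate, small differences in temperature, mixing and timing decide whether a gel works, even with shared stocks.

Make fresh 10% APS from dry powder, and replace TEMED that is old or yellow. For 10 mL of resolving mix, use 50 µL APS and 5 to 10 µL TEMED; for the same volume of stacker, use 50 µL and 10 µL. Bring solutions to room temperature, add the catalysts last, swirl without frothing and pour immediately. Freeze APS in single-use aliquots.

To find the culprit, set up small capped tubes comparing old and new APS, then old and new TEMED. They should gel in roughly 10 to 20 minutes. If all are slow, degas for 10 to 15 minutes before adding SDS and catalysts, then try new acrylamide and buffer. If the tubes set but the cassettes do not, look for leaks, dirty glass or air exposure.

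Leaks usually come from chipped or misaligned plates and worn gaskets. Align the plates on a flat bench, clamp without overtightening, and test with water for five minutes, then dry them. Numbering the plates and stands exposes repeat offenders. Wear gloves, since leaked acrylamide is neurotoxic.

For a flat edge, gently overlay with isopropanol straight after pouring and leave the gel level and undisturbed for 30 to 45 minutes. Rinse the alcohol off thoroughly and blot away the water before adding stacker. Insert a clean comb of the correct thickness without trapping bubbles, wait at least 30 minutes, and withdraw it slowly under running buffer. Going from a 4% to a 5% stacker strengthens fragile wells.

Keep the leftover mix from each pour as a setting indicator. If failures still follow particular users, have them cast beside someone whose gels work, and use precast gels for precious samples meanwhile.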